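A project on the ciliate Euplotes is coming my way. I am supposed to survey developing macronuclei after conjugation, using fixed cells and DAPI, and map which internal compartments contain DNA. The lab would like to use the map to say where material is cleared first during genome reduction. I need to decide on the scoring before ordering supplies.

The routine approach is to mark DAPI-dark compartments as cleared, but that treats weak dye signal as proof that DNA is absent. The inference fails in Tetrahymena thermophila. There, 14–16 hours after mixing, the Pdd1p-positive bodies of new macronuclei contain DNA and react strongly with an anti-DNA antibody despite their poor DAPI staining.

That mismatch isn't established in Euplotes, where a dark compartment could truly be DNA-poor, as nucleoli are. My first move will be to apply an anti-DNA antibody together with DAPI and compare each compartment with the neighboring chromatin in both channels. I'll require the antibody signal to disappear after DNase digestion and when the antibody is left out.

If a dark compartment gives a signal that passes both tests, I'll record it as containing DNA and seek support from FISH, provided we have a probe for an eliminated sequence. The map will show relative staining rather than amounts of DNA. I'll order the antibody and DNase now, and leave dark compartments unclassified until they have been stained.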